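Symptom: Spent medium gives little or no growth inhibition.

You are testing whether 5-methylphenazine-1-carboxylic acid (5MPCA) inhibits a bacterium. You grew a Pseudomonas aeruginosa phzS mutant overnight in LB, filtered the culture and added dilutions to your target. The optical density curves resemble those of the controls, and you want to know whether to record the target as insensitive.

Likely cause: The target may never have met 5MPCA. Although PhzS converts it to pyocyanin, disrupting phzS can leave overnight supernatant with almost none. Results differ between laboratories, so check yours by positive-mode LC-MS at m/z 239.0815, within 10 ppm.

Remedy: Change the producer.

1. Use Escherichia coli K-12 constitutively expressing phzA-G, phzM and phzS frameshifted at nucleotide 998 from a low- to medium-copy plasmid. Omitting phzS altogether is untested.
2. Shake overnight in LB at 30 °C. Maintain selection if the target tolerates the antibiotic, since yield otherwise drops.
3. Spin at 7,000 × g for five minutes, filter at 0.22 µm and confirm production by LC-MS.
4. Prepare empty-vector, phenazine-1-carboxylic acid-only and intact-pathway filtrates with matching antibiotic carryover.
5. Immediately before use, bring every filtrate to 5 mM dithiothreitol, because reduction increases activity. For a new target, titrate the reductant and test it alone.
6. Assay twofold dilutions with good aeration, starting undiluted, against equally diluted controls.

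Attribute any inhibition to the mixture of 5MPCA and its red derivatives, called pyorubin.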